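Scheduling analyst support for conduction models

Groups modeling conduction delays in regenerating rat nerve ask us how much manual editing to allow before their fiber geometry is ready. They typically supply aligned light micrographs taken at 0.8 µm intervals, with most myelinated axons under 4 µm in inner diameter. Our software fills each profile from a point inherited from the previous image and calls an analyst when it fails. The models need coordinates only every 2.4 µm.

A quick estimate based on every third image would promise fewer corrections, yet that spacing brings nearly half again as many.

1. Trace every section, because inherited points miss small axons so often across wider gaps that the extra failures outweigh the steps saved.
2. Budget axons × images × the stop rate measured at 0.8 µm, because rates depend on spacing.
3. Thin the coordinates afterward, which adds no stops.
4. Before allowing exceptions, compare total stops for identical axons over one short stretch at each spacing, because the penalty's size is uncertain.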